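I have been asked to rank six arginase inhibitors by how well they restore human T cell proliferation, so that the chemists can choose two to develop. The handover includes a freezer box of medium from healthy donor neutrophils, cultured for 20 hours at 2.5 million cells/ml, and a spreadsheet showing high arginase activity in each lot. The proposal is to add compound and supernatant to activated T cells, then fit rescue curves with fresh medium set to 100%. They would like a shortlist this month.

A rescue curve needs suppression, and 20-hour medium probably won't provide any. Neutrophils release a small stimulatory factor within minutes, while arginine depletion takes about 48 to 72 hours of conditioning to win out. These lots may raise proliferation with no compound at all. The spreadsheet shows capacity under ideal conditions, and I can't count on transferred enzyme to starve the T cells in time. I could end up ranking noise.

So I need to establish a suppressive harvest first.

1. I'll condition medium for 30 minutes and 24, 48 and 72 hours at 0.25, 1.25 and 5 million cells/ml, using 150 µM arginine and dialyzed serum. The denser 72-hour cultures are my likely candidates.
2. Each gets a twin containing 1 mM nor-NOHA from the outset. I'll also run inhibitor-only and arginine-free controls.
3. I'll measure arginine at harvest and after T cell culture, remembering that dividing cells consume it too. Around 25 µM at harvest would be encouraging, though it is no firm cutoff.
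4. I'll activate T cells for 48 hours, pulse with labeled thymidine for 16, and divide counts by that donor's activated medium control. Dye dilution will check any increases.
5. The inhibited twin will show the available stimulation, and the gap between twins will show the arginase effect. Adding 1,000 µM arginine should reverse the suppression.

This also changes the curves. Rescue should overshoot fresh medium, so calling that level 100% would make partial inhibitors look complete. I'll use the nor-NOHA twin as my upper reference and add the candidates when conditioning begins, since they cannot restore arginine already destroyed.

The evidence for these timings is thin, and the unidentified stimulant could reflect isolation stress or replace a nutrient lost in dialysis. I'll standardize handling and check complete serum before sending the chemists anything.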